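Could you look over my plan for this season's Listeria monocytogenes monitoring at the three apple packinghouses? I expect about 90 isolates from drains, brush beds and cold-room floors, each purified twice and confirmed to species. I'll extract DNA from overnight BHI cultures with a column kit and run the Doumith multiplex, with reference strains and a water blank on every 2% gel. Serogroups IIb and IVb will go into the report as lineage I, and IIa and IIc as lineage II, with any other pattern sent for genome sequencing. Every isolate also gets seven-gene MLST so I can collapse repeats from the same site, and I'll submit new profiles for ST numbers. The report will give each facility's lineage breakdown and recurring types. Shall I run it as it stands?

Drains and brush beds can carry several strains and other Listeria species, but two rounds of purification and species confirmation should keep mixtures and misidentified isolates out of the DNA. Overnight BHI and a column kit are routine. Poor lysis would show as a missing prs band, and reagent contamination should show in the water blank. A 2% gel with reference strains resolves the Doumith products, so I see nothing to change at the bench.

Each isolate then becomes a band pattern. Unusual patterns go for genome sequencing, which takes care of variant IVb profiles and isolates giving only prs. But can an unusual isolate give an ordinary pattern? It can, because the multiplex detects markers associated with serotype, and serotype does not map perfectly onto ancestry. In particular, serotype 4b also occurs in lineage III, and some such strains can give the standard IVb bands. One of those would pass every control, escape genome sequencing and enter the report as lineage I. I can't say these packinghouses hold any, and I'd expect most calls to be right, but the gel would give no warning of the exceptions.

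Would anything downstream catch one? Every isolate gets MLST, and those seven sequences separate the lineages well. As written, though, they are used only to collapse repeats and obtain ST numbers. A divergent isolate could receive a new number and keep its wrong lineage label, with the evidence to correct it sitting unused. That means there's no need for another assay or for sequencing all 90 genomes.

Last, the isolates become counts. Collapsing repeats within a site sensibly stops one heavily sampled drain from dominating a facility's breakdown. A shared ST wouldn't prove that a single strain persists, but the report claims only recurring types, which MLST supports.

I'm confident the bench work can run as it stands, but I'd change the reporting rule. Assign lineage from the MLST data, placing new profiles in a tree of concatenated sequences with references from all four lineages, and report the Doumith result as the serogroup.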